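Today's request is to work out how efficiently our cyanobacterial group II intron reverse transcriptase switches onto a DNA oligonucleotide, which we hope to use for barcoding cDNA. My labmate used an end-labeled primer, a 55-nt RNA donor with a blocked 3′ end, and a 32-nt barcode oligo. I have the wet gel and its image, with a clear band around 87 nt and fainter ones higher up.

I should sequence the upper bands without barcode-dependent amplification and credit only their barcode-containing share. Even at 87 nt, I could be seeing jumps to another donor, whose end and interior remain accessible despite blocking, or free primer initiating at a template end.

For each band, I'll multiply intensity by the read fraction showing a correctly primed, full donor copy followed by barcode. The sum, divided by all signal from full donor copies whether extended or not, estimates efficiency. This correction is unvalidated, so I'll cross-check with a barcode-free reaction.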